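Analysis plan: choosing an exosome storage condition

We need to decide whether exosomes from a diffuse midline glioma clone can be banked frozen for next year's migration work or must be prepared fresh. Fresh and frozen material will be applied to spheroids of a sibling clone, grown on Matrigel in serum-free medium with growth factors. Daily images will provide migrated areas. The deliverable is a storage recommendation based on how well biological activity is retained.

The natural first attempt is to add each preparation to untreated spheroids and compare their spread. In this system, however, sibling exosomes do not detectably change untreated migration, even over a week. Fresh and frozen material could look identical whether or not freezing does damage. The same concentration of exosomes partly restores migration slowed by the release inhibitor GW4869, so the storage comparison will include that condition.

First, we will confirm a drug dose that lowers vesicle release and preserves viability in the recipient clone, starting from 10 µM. Suppression is expected to be variable and incomplete.

Second, each preparation will be tested in four concurrent groups: DMSO, DMSO plus exosomes, GW4869, and GW4869 plus exosomes. Exosomes will be supplied at 10 µg of protein per mL and added again every one to two days, with the inhibitor kept present. Fresh and frozen material will share plates so that they face comparable suppression.

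Third, we will photograph every spheroid at the outset and daily afterwards, dividing migrated area by its own starting area. The drug should slow migration within two to three days.

Fourth, within each independent run, we will subtract the mean for GW4869 alone from the mean for GW4869 plus exosomes. This difference is the rescue and is the primary outcome. The corresponding difference in DMSO will be reported beside it. Recovery is partial, so a preparation will not fail for falling short of the vehicle curve.

Finally, we will estimate the difference in rescue between fresh and frozen material, with its confidence interval. The property being compared is support for migration in inhibited cells, which does not show that exosomes drive untreated migration.

If fresh material gives no response in either background, we will defer the storage choice. If it rescues reproducibly and frozen material performs comparably, we will bank frozen stocks for this assay.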